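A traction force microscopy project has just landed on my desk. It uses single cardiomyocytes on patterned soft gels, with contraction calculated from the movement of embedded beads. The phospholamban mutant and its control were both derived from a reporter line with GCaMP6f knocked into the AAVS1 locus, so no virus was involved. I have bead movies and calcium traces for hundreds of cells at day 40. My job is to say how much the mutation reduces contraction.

Anyone's first attempt would be to compare mean traction, reassured that both lines carry the same insertion. Yet identical expression can have opposite consequences. These cells have lived with an extra Ca²⁺ buffer throughout differentiation, which may protect the mutant and slightly weaken the control. Hundreds of cells would just give me a precise estimate of a partly treated disease.

Bead tracking needs no calcium reporter, so I will obtain both genotypes without the insertion. I also want both with a sensorless cassette at AAVS1, as my equivalent of an empty vector. I will differentiate all six lines together several times, matching gel stiffness, age, pacing and external Ca²⁺.

With R as mean mutant force over mean control force, my answer is 1 − R in the insertion-free pair. R(sensor) / R(sensorless cassette) measures distortion, with values above one indicating masking. Its interval will come from the genotype-by-cassette interaction on log force, accounting for batch.

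I don't know whether rescue occurs in this format. Until I have checked, the existing deficit applies only to reporter cells and could be substantially understated.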